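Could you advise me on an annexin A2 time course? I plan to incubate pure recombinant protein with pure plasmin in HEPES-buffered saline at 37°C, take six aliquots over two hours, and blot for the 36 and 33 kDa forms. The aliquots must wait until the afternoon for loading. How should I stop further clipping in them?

You want to halt an outcome by shutting down one of its causes. That fails when something else can deliver the same product, so the question is whether anything else can.

On endothelial cells grown in serum, something can. A chymotrypsin-like activity, probably from the serum, clips annexin A2 to almost the same size as plasmin does, and keeping the protein whole takes chymostatin plus α2-antiplasmin.

Your tube, however, holds neither cells nor serum. Plasmin is its only protease, so an ordinary plasmin inhibitor will do. Pipette each aliquot straight into aprotinin, in ample molar excess over the plasmin, mix, and keep it on ice until you prepare the gel samples.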